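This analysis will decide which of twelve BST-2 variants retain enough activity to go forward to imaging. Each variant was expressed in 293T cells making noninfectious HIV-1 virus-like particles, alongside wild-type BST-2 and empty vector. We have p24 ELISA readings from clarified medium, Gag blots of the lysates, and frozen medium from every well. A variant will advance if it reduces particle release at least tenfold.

The usual approach ranks variants by total supernatant p24, but under restriction most of that antigen may lie outside particles. An apparent 5–8-fold reduction could be roughly 20–40-fold in particles, so active variants could be discarded.

We will treat existing ratios as probable lower bounds. Because findings differ between laboratories, we will check every condition by pelleting equal volumes and confirming that pellet and supernatant p24 sum to the input. The tenfold cutoff will apply to empty-vector pellet p24 divided by variant pellet p24, each normalized to cellular Gag.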